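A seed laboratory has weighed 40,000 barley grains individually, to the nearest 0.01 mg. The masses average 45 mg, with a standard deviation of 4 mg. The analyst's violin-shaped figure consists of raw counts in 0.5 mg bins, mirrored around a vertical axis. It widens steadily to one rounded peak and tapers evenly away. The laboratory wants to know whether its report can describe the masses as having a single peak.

Each grain's mass reflects many small influences during growth, so grains of one kind often scatter roughly as a Gaussian with spread σ. A lot containing two kinds adds two such curves together. What a figure shows follows in four steps.

1. Account for the drawing. Smoothing with a Gaussian kernel of bandwidth h adds variance, so each group appears with spread s, where s² = σ² + h².

2. Add the groups. For equal groups centred at −d/2 and +d/2, the plotted density is proportional to exp(−x²/(2s²)) × cosh(xd/(2s²)).

3. Find when a valley forms. The second derivative of the log density at the midpoint is −1/s² + d²/(4s⁴). This is positive only when d > 2√(σ² + h²). The real distribution has a valley whenever d > 2σ, so separations between those limits give two real peaks but one drawn peak. This is the likely reason that R's default `vioplot` can hide groups about 2.5σ apart even in very large samples, and why a lone bulge from it needs a dip test and a second plot.

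4. Put in the smoothing actually used. The barley figure displays raw counts, with no kernel. Its only blurring comes from bins of width w, which act roughly like h = w/√12, or 0.14 mg. Two equal groups on the verge of forming a valley, with an overall spread of 4 mg, would each have σ = 4/√2, or about 2.8 mg. Binning therefore raises the required separation by well under one percent. With 40,000 grains, the central bins are also well filled.

The laboratory can read its figure as usual and write, "Counts in 0.5 mg bins showed one peak, with no evidence of multimodality." That statement concerns shape. It does not establish a single variety, since equal Gaussian groups less than 2σ apart truly have one mode.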